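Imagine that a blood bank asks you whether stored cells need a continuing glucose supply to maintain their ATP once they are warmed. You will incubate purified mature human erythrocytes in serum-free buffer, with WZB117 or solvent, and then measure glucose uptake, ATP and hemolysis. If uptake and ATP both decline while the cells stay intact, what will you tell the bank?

A hasty verdict in respiring cells could mistake lost respiration for a need for glucose. Remember that in activated human CD4+ T cells, assayed briefly without serum, this drug curbs oxygen use at 1 µM but takes 100 µM to stop glycolysis. Labs report different outcomes, so with such cells you would titrate against both pathways yourself. Mature erythrocytes, though, have no mitochondria, and so no respiration to lose. Make the usual solvent comparison, and tell the bank that this result supports a need for glucose.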